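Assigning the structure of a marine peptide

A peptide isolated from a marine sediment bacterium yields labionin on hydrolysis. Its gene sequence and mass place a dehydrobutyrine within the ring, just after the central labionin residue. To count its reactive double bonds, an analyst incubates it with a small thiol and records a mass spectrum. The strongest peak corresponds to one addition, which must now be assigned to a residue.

Consider the dehydrobutyrine first. It looks shielded by the adjacent quaternary carbon, which tempts analysts to invoke leftover dehydroalanine, but labionin formation can activate it, probably by distortion.

Incubate 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, and measure the +78.01 Da species after one and five hours. A single adduct that grows to dominate is consistent with intact labionin and activated dehydrobutyrine. Because the effect's generality is uncertain, include a linear analogue containing dehydrobutyrine, which should remain essentially unchanged.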